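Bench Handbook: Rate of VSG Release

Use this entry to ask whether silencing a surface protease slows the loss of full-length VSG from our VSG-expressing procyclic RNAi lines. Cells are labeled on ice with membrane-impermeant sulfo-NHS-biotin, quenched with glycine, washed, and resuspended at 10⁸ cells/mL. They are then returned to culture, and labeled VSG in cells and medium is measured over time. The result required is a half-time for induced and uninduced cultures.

The standard chase is a tenfold dilution into complete medium, and its weakness is that dilution does not always end a metabolic pulse. Some procyclic lines like ours appear to keep incorporating [35S]Met/Cys for up to 30 minutes, obscuring precursor loss unless cycloheximide is present from the start. Here, however, the label is attached chemically, and the reagent is quenched and washed away beforehand. Newly translated VSG cannot acquire it. Use the standard chase without cycloheximide.

1. Prewarm complete medium to the normal growth temperature. Prompt warming prevents a lag that would be mistaken for slow release.
2. Add nine volumes to the labeled suspension, mix, and chill an aliquot at once. All the label is already in place, so this aliquot is a sound starting reference.
3. Withdraw equal volumes at 5, 10, 20 and 30 minutes, then hourly to four hours. Close early spacing captures fast release, while the later samples cover a slowed knockdown.
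4. Keep induced and uninduced cultures on the same schedule, because differences in temperature or handling could imitate an effect of silencing.
5. Spin each sample in the cold and immunoprecipitate VSG from both the lysed pellet and the supernatant. The cleaved fragment leaves the cell, so both are needed to account for the label.
6. Blot with streptavidin and quantify within the linear range. An anti-VSG blot would also detect unlabeled molecules made during the chase.
7. Confirm that the fragment builds up as the full-length band weakens. Loss without a corresponding gain suggests degradation or poor recovery.
8. Express full-length signal as a fraction of its starting value and fit F(t) = exp(−kt), using three biological replicates to capture variation between cultures. Record ln(2)/k and its confidence interval, and flag any half-time longer than the chase, since it depends on extrapolation.
9. Describe the result as release from the surface. The labeled molecules had already arrived there, so the value says nothing about their exit from the ER.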